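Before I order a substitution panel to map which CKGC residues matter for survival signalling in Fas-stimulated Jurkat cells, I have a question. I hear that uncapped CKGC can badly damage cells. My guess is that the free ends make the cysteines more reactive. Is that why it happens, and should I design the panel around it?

Severe damage is reported, but its cause is unsettled. Free ends might be responsible, and so might impurities or oxidation products. Plan around it regardless, because a toxic variant could look as though it had lost an essential residue.

Capped, DTT-pretreated CKGC does protect these cells, and replacing both cysteines with serine abolishes protection, so use those as your references. Test any uncapped stock without Fas before scoring it. Order the whole panel N-acetylated and C-amidated, check each certificate, and pretreat every member alike.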